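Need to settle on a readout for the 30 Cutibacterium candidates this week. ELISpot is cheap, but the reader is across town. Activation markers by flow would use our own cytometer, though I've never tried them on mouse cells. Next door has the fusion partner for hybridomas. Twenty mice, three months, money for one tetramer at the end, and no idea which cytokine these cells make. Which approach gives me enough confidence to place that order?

I'd screen by activation markers on your own cytometer, then confirm with hybridomas before ordering. Neither requires knowing which cytokine the original cells make. Immunize with the peptides to expand rare cells, and recall with killed bacteria to test natural processing. Bacterial priming can leave useful epitopes below detection.

1. In weeks 1 and 2, pilot with three bacterially immunized mice and one naive. Culture a million draining node cells per well with titrated killed bacteria, vehicle or anti-CD3. Compare CD154/CD69 at six hours (with blocking anti-CD40 to preserve surface CD154) against OX40/CD25 at 18 to 20 hours.
2. In weeks 3 to 5, immunize three pairs of mice subcutaneously with ten peptides per pair (100 µg each, with 25 µg LPS in incomplete Freund's adjuvant). Give two controls adjuvant only. On day 12, recall separately with whole killed bacteria and subpools of three or four (25 µg/mL each), then resolve the positives individually.
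3. In weeks 6 to 10, take the best two peptides from groups that also responded to bacteria and immunize two mice with each, since bacterial recall cannot distinguish pool members. Retest, expand with whole bacteria, fuse, and screen by IL-2 ELISA. Keep the last four mice for tetramer validation, colonized versus sham, to check that colonization primes these cells.

Order when one peptide gives roughly three times background in at least three mice, stays negative in controls, primes bacterial recall above control levels, and activates independent hybridomas that also recognize whole bacteria. Confirm the restricting molecule with blocking antibody and map the core with truncations first. Those hybridomas then become your tetramer positive control.

If the pilot is too noisy, go straight to hybridomas from peptide-primed mice. ELISpot for both IL-17A and IFN-γ is the better fallback for very rare responders, and developed plates keep in the dark, so one trip would do.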